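Particle counts are meant to tell researchers how much useful material an antiviral preparation holds. I've been reading about particles that hinder influenza with an interfering RNA. Batches with similar counts can differ greatly in potency, probably because particles lacking the RNA still register. In general, counting containers says little about their contents.

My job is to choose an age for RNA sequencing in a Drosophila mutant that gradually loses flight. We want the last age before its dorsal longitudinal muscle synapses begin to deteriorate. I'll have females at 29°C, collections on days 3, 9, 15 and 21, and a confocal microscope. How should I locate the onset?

My first thought is to wait for HRP-stained arbors to shorten. But membrane is a container too, and synaptic machinery is its contents. Empty branches would register, so I could place onset too late and sequence flies that are already affected.

Unlike a particle count, my measure might even climb during failure. In aging mutants with poor flight, length often increases or holds, with a direction that depends on background and perturbation. The fraction of boutons keeping Synapsin and dPak reveals decline much more consistently.

I'll stain for all three at every age, image a fixed volume, and pick boutons from HRP alone. Using thresholds from young controls, I'll score the percentage positive for each marker. I'll sequence at the last age before either percentage drops below that of the matched background.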